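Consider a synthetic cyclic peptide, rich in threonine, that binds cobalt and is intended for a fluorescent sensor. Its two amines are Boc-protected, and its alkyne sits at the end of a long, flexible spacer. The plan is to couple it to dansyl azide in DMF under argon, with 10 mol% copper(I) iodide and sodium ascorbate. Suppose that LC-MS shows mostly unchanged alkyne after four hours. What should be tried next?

Crowding around the alkyne is the customary explanation, but the long spacer makes it unlikely.

A better clue is that the substrate was made to bind a metal, while the reaction depends on a trace of one. Binding sites are seldom wholly selective. When they outnumber the catalyst, they can withdraw nearly all of it, and extra time then achieves little.

In this case there are ten rings for every copper ion, each with hydroxyls and amides that protection has not touched. A chemist who assumed that Boc had abolished metal binding might lose weeks redesigning a sound spacer.

Caspofungin, another metal-binding peptide, shows why that assumption is unsafe. With its amines protected it can still give no click product, probably because the rest of the structure retains copper, yet it can couple well with 2,2′-bipyridine. Results are inconsistent across laboratories, so the diagnosis for the sensor must be checked. Couple the azide to a simple alkyne with and without the peptide. Inhibition by the peptide suggests trapping, while failure in both suggests bad reagents or oxygen.

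If the reagents pass, repeat the coupling with copper iodide and bipyridine premixed, provisionally at 0.2 equivalents each, and 0.4 equivalents of ascorbate. Examine it after two hours and warm to 60°C if necessary. For later peptides known to bind any transition metal, include the ligand in the first attempt.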